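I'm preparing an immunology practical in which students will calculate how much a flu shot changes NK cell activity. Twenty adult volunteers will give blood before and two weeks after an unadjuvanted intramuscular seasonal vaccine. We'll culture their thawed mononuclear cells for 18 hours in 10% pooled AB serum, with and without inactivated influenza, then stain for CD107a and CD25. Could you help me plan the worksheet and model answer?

In pooled adult serum, influenza induces NK CD107a and CD25 even before vaccination, with support from serum IgG. With that serum held constant, both barely change afterward, so your students could wrongly conclude that the shot did nothing. Build the worksheet around two questions.

First, did the cells change? Keep your cultures, add monensin and brefeldin A at 15 hours, and stain for IFN-γ. Have students subtract antigen-free values and average the change between visits by cytomegalovirus status. The rise occurs mainly in seronegative volunteers, and many individuals show none.

Second, did the antibodies change? Culture each volunteer's baseline cells with split antigen for six hours, in plasma from either visit. Have students compare CD107a, which post-vaccination plasma can raise.

Results differ between labs, so rehearse both exercises on several volunteers, including protein G-depleted serum. Go ahead if depletion lowers CD107a and CD25 but spares IFN-γ. If the plasmas perform alike, vary timing and antigen form. Then write the model answer from your rehearsal, with separate conclusions for cells and antibodies.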